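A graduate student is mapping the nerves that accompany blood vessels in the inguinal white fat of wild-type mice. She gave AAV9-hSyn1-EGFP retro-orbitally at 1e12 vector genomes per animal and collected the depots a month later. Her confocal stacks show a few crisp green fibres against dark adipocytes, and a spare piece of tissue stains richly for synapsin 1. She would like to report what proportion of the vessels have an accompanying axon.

**1. Can she score the vessels from these stacks?**

She should not, because innervated vessels could appear bare. In this depot, systemic AAV9-hSyn1 can label a small, biased set of axons while missing those positive for tyrosine hydroxylase (TH) or CGRP. Abundant synapsin is no reassurance, since the short promoter fragment need not behave like the native gene. The reason is unresolved, and an anti-GFP antibody does not bring the missing fibres into view.

**2. How should she repeat the labelling?**

The decisive change is to replace hSyn1 with EF1α. It reaches both axon classes and produces less non-neuronal signal than CAG, whose fluorescence comes mostly from adipocytes. She should inject 1e12 vector genomes of AAV9-EF1α-EGFP retro-orbitally, include saline-injected animals to gauge autofluorescence, and wait four weeks. PHP.S and AAVrg are alternative capsids that also reach both classes.

She should then stain whole mounts for EGFP, TH and CGRP and score axon segments that lie clear of labelled cells. TH alone does not prove sympathetic origin, as some sensory neurons supplying fat express it.

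If she later wants only sensory fibres, she can keep the ubiquitous promoter and use a Cre-dependent construct in Nav1.8-Cre mice. About 3e11 vector genomes of PHP.S injected into the depot limits spread, though she should plan on covering only about a third of the targeted axonal area. That version needs Cre-negative controls and an inspection of adipocytes for leak.

**3. How will she know that the new label is adequate?**

The promoter ranking rests on limited qualitative evidence, and other laboratories report mixed results, so she needs her own pilot. For each marker, she should divide reporter-positive stained axon length by total stained axon length, separately for bundles, vessels and parenchyma. Coverage takes priority over a dark background. If either class is absent, she should revisit the promoter or capsid before scoring anything.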